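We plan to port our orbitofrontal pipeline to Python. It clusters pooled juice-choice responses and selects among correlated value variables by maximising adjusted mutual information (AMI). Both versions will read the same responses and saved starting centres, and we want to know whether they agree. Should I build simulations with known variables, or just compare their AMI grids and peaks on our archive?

Random initialisation is the usual worry with k-means, but your saved centres remove it.

Your pipeline does count groups that might contain several things, much as light scattering takes a clump of gene-delivery particles for a single particle. With correlated variables and pooled sessions, clusters probably merge, and the AMI peak tends to undercount. That misleads when the peak is read as the number of variables the brain encodes.

You are asking only whether two programs agree. Any merging in the archive confronts both equally, and a faithful port must reproduce it. So use the archive, check that the grids match within numerical tolerance, and confirm that both versions select the same subset at the peak.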